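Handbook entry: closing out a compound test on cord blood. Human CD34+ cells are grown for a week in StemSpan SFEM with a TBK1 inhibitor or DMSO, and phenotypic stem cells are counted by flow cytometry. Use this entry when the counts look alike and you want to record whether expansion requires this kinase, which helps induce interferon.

Albumin-containing media such as SFEM encourage differentiation and inflammatory cytokine release, which can conceal a need for basal interferon signaling.

1. Withhold "not required," because even higher doses may miss the dependence.
2. Split each donor between SFEM and a human-adapted, albumin-free polyvinyl alcohol (PVA) medium, with and without inhibitor, to vary the inflammatory background.
3. Compare inhibitor/DMSO ratios of absolute stem cell counts. A consistently lower ratio in PVA indicates medium-dependent sensitivity.
4. Assay cytokines in both supernatants, because the evidence comes from mice and may not transfer.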